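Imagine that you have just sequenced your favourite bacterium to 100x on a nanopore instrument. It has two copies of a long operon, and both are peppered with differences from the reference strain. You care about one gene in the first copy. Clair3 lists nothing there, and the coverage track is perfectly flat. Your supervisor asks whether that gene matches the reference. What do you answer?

You answer, "I don't know yet." Long, variant-rich repeats can trade reads during alignment. Coverage stays flat, but real SNPs become mixtures that Clair3 and most other callers can silently skip. So count the bases in both copies, looking for more mixing than single-copy genes show. Try Medaka, which may recover the SNPs, though the evidence is slim. Above all, reconstruct each copy from reads reaching well into unique flanking DNA, or from an assembly spanning it. Say "identical" only when that copy's own reads agree almost uniformly with the reference.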